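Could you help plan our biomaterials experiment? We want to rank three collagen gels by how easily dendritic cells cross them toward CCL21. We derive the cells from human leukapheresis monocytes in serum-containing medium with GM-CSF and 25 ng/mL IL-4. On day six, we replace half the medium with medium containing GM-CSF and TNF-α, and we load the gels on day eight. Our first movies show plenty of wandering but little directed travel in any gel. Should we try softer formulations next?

Keep the gels for now, because your cells may be poorly equipped to sense CCL21. IL-4 restrains its receptor, CCR7, during maturation with TNF-α. Replacing half the medium could leave around 12 ng/mL, and 1 ng/mL is enough to interfere. A softer gel would not correct that.

1. On day six, recover both floating and attached cells, spin them down and discard all the supernatant.
2. Give them three large washes in RPMI without cytokines.
3. Culture them for 48 hours in fresh RPMI containing 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Leave IL-4 out, except in a comparison portion from each donor.
4. Stain for CCR7, CD25 and CD83, since CD83 by itself can pass poorly responsive cells.
5. Confirm chemotaxis through bare 8 µm filters for five hours toward 500 ng/mL CCL21 in RPMI with 1% human albumin, subtracting each preparation's chemokine-free count.

Then rank the gels with responsive cells. The evidence is limited and concerns filter assays, so run both preparations through one gel to see whether the benefit transfers.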